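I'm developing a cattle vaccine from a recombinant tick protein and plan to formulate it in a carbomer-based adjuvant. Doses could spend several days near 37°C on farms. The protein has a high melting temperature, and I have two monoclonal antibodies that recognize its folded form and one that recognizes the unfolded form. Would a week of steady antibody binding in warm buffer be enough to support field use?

**Best answer:** No, you need to test the finished mixture. The BG505 HIV envelope trimer lasts a week in warm saline, yet about 20% Adjuplex, a carbomer-lecithin adjuvant, abolishes detectable binding at two key sites within three days at 37°C. That may not carry over to your protein and product, but if it does, your buffer test would pass damaged doses.

Keep buffer and formulated samples at 37°C. Just after mixing and on days 1, 3 and 7, run a native gel and measure all three antibodies by biolayer interferometry. For each fold-dependent antibody, calculate 100 × response / adjuvant-free starting response, within the linear range. Report the third directly, without treating its absence as proof of integrity. If binding drops at once with an unchanged gel, dilute both samples equally and retest for interference.

If both samples hold steady, proceed. If band and binding fade, or unfolded protein accumulates, try brief glutaraldehyde cross-linking first. Repeat the series beside untreated protein, since treatment can itself reduce binding, and take forward whichever formulation retains the band and both sites.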